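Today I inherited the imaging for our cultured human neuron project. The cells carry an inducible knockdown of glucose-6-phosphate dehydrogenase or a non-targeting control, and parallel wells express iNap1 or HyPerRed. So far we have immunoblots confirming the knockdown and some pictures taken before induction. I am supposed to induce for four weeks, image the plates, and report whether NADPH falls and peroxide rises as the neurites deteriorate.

Four weeks with a weakened NADPH supply is what catches my attention, because the sensor proteins have to endure it too. Prolonged redox disruption can extinguish such sensors more than age alone does. A dark HyPerRed well could fool me into reporting low peroxide, even with matched controls and exposures. The evidence is slim and comes from flies, with no established onset or mechanism, so I need to test our cells directly.

I will pilot both lines at day five and then weekly. Sensorless wells will set background, and I will add an insensitive reference fluorophore where channels permit. Stress should lower iNap1 at 405 nm excitation while raising HyPerRed, so joint dimming will be my warning.

The deciding test is whether each line responds at each age. After permeabilizing spare wells, I will give iNap1 cells 100 µM cumene hydroperoxide, then 40 µM NADPH. HyPerRed cells will get 600 µM peroxide, then 10 mM pyruvate. Those doses suit fly larval tissue, so I may have to adjust them. I will compare only time points where every group is visible and responsive. Dark wells will be counted by line and labeled unmeasurable, since darkness tells me nothing reliable about stress.

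Bright iNap1 needs checking too, because a Kd near 2 µM can conceal depletion. Using sensor-to-reference ratios, I will compute (Rbaseline − Rmin)/(Rmax − Rmin) and suspect saturation near one. I will also measure pH separately.

I must plate extra coverslips now for 4-hydroxynonenal staining at week four. I will divide by N-cadherin in defined regions, provided it is stable between our lines. That gives me a lipid damage readout whatever happens to the sensors.

Finally, I will test whether ascorbate and α-tocopherol preserve the neurites, titrating both for culture. If the sensors pass at four weeks, the requested imaging can proceed as well.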